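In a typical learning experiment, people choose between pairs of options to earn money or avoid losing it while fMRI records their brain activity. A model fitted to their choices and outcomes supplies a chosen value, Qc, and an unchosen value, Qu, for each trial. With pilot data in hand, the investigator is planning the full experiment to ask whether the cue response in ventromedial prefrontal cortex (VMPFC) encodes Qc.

A quick regression on Qc alone would count activity related to confidence as value coding. Learning raises both Qc and confidence, C. With both standardised, write the cue response as

y = a·Qc + b·C + noise.

If their correlation is ρ, the slope on Qc alone is Cov(y, Qc) = a + ρb. This can be positive even when a is zero. Recovering a therefore requires measuring C and fitting both together.

1. Separate evaluation from movement by showing options for 1.5–3.5 seconds and revealing the button mapping after a jittered delay.

2. Measure C after every choice, before feedback, as the 50–100% probability of having chosen the better option. Randomise and record the cursor's start.

3. Make honesty pay. On randomly selected trials, draw r between 50% and 100%. If the rating is at least r, award a bonus for a correct choice. Otherwise, award it with probability r.

4. Estimate Qc well, since errors favour C. Compare basic Q-learning with models using context-relative outcomes and separate learning rates for confirming and disconfirming feedback. Verify that the winner reproduces the learning curves.

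5. Model cue, response, rating and feedback, modulating the last three by side, cursor displacement and prediction error. Establish the conventional effect with Qc, Qu and any context value at the cue.

6. Fit the decisive model, with Qc and C modulating one pooled cue regressor. Disable serial orthogonalisation, which would restore a + ρb if Qc came first. Z-score both within participant and run, across conditions, making a and b comparable while preserving gain–loss differences.

7. In an independent VMPFC mask, test a and b against zero and compare them by paired t-test. Claim value beyond confidence only if a survives.

8. Inspect ρ, because coefficient variance grows as 1/(1 − ρ²). Refit with separate cue regressors per condition, and test |Qc − Qu| and the previous rating, which also predict confidence.

A nonsignificant a leaves value coding unsettled. Both signals may exist, ratings may capture internal value better than the model does, and requesting them may change what VMPFC computes.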